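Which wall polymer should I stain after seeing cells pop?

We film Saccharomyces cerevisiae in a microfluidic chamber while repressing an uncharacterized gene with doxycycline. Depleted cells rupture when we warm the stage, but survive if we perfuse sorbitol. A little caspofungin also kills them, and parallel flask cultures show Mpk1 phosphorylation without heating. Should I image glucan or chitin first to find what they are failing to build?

Best answer: Hold off on staining. Cells overinflated by glycerol can do all this despite a reinforced wall, so your movies leave the cause open.

Grow depleted and control cells in flasks. Compare their Zymolyase lysis curves, including no-enzyme samples, and their unstressed intracellular glycerol per A600. Then repeat the movies, drug treatment and blot in a gpd1Δ gpd2Δ background to block glycerol synthesis. One deletion may be insufficient.

Slower digestion, extra glycerol and rescue implicate pressure. Pursue polymers if digestion is faster, glycerol is normal and nothing improves. Digestion alone cannot decide, since defective walls can remodel.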